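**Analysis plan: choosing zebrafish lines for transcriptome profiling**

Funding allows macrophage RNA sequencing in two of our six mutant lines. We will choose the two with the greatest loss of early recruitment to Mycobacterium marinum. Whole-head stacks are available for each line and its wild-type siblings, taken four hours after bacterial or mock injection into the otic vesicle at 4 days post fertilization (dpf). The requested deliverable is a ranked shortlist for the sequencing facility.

**Measurement.** The ranking will use macrophages in and around the vesicle. Interior counts suit 3 dpf larvae, but at 4 dpf entry is poorer and recruits accumulate in neighboring tissue. Omitting them could flatten real differences and send the wrong lines for sequencing.

**Region.** Before opening any mutant images, we will profile macrophage density outward from the wall in a pilot subset of infected and mock-injected wild types. The distance at which the profiles meet will set one band width for all lines. Stacks that crop this band will be replaced.

**Ranking.** Interior and band counts will be stored separately and summed. Each genotype's net recruitment will be its mean infected sum minus its mean mock sum. We will divide each mutant's net value by that of its siblings and shortlist the two lowest ratios, reporting their uncertainty.

**Verification.** Reduced entry has only been described qualitatively, so interior counts cannot simply be scaled up. We will film a few additional larvae to confirm where cells collect, then rerank with narrower and wider bands. If the shortlist changes, it will remain provisional.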